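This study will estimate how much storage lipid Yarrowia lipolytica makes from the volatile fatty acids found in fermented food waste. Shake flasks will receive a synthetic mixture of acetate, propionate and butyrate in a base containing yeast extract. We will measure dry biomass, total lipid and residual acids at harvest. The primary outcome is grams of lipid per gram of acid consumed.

Dividing all lipid by acid consumption would credit the acids with anything made from yeast extract. That error can be large: in one E. coli strain engineered for acetoin and butanediol, the extract accounts for almost all the product and acetate adds very little. Whether Yarrowia behaves similarly must be measured.

We will first run triplicate flasks with and without the acids, matching inoculum, pH and harvest time. Net yield will be (lipid with acids − lipid without acids) / acids consumed, all in g/L. Lipid as a percentage of biomass will not be used for this subtraction.

A difference near zero would call for a new medium, since subtraction cannot create production. For that E. coli, defined medium with vitamins, 5 g/L acetate and one initial 0.88 g/L dose of aspartate works, but our yeast's requirements need their own test.

If the acids clearly increase lipid, we will retain the base and report net yield. Otherwise, we will move to a defined base with its own acid-free control before collecting the main data.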